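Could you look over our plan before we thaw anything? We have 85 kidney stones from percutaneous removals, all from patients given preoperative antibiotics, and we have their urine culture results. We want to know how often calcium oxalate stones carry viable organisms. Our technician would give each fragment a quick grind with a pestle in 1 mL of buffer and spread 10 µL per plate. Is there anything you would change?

Replace the pestle with one brief cycle of bead beating. Put each weighed fragment in a reinforced tube with metal beads and 1 mL of sterile buffer, and run it for 15 seconds at about 8,000 rpm. Use spare material to find the shortest run that gives a slurry.

This matters because one colony on your plate represents 100 colony-forming units per mL, and stones from treated patients may barely reach that level. Survivors probably stay trapped in coarse pieces, so a quick grind could cost you roughly a quarter of your positives. A short beating appears to release more cells than it kills.

Plate 10 µL each on blood and MacConkey agar, and incubate at 37°C in 5% carbon dioxide for 48–72 hours. Identify even sparse growth, and check it against processing blanks and the urine results.

The size of the benefit is uncertain, and thorough grinding might narrow it. You can check by randomly assigning equal-weight portions of your larger stones to both methods and counting disagreements in each direction.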